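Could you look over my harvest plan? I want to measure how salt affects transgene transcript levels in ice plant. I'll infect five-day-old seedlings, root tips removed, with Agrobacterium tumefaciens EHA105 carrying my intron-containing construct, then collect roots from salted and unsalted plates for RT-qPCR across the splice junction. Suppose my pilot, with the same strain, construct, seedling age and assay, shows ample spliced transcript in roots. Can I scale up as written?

An organ is worth sampling when your assay detects plant expression in it, wherever the wound may be. Trouble comes from choosing roots just because they were cut. With EHA105 and pBISN1, tip removal makes more young ice plant seedlings stain for GUS, but mostly in cotyledons and not in roots.

Your choice would rest on a matching pilot, and leftover bacteria cannot produce the spliced transcript it detects. Keep those infection conditions, collect equal amounts of root from both treatments, and use the same junction primers. Go ahead with the full root harvest.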